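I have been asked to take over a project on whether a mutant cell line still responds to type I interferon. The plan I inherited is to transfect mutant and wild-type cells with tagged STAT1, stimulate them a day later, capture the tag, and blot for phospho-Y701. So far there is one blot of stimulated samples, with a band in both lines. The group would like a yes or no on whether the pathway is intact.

What catches my eye is that the STAT1 comes from a transient transfection, so it is probably far more abundant than normal. That alone can lead to Y701 phosphorylation, even without IFNAR1. A badly impaired mutant could give the very band I have been shown, and capturing the tag would not help, because the tagged molecules carry the background.

I should not assume this is happening, either. The evidence is narrow and mostly qualitative, the kinase is unknown, and tagged STAT1 can follow interferon faithfully in human lines such as U3A. Nobody knows why labs differ, so I need my own pilot.

My most useful move is to stimulate untransfected cells and blot their endogenous STAT1. I will include wild-type, mutant and IFNAR1-knockout cells, each with and without interferon. That should answer the group's question.

If they still need the tag, I will run the same layout across decreasing plasmid doses, adding untransfected and empty-vector wells. I want roughly endogenous expression, little knockout signal and a clear wild-type response. Weak stable or inducible expression is my fallback, although lowering expression is not a proven cure.

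I will blot the input lysates and score the tagged and native bands separately. The native band in a transfected well is no clean reference, since it can become phosphorylated too.

For each lane I will divide phospho-Y701 by total STAT1, then divide the stimulated value by the resting one. A usable assay should give well above one for wild type and about one for the knockout.

Finally, I will trace any leftover background. If empty vector brings it on and the knockout loses it, I will suspect secreted interferon. If it climbs with STAT1 dose and survives in the knockout, I will suspect overexpression. Both could operate in wild-type cells. Until then, I cannot call the mutant competent.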